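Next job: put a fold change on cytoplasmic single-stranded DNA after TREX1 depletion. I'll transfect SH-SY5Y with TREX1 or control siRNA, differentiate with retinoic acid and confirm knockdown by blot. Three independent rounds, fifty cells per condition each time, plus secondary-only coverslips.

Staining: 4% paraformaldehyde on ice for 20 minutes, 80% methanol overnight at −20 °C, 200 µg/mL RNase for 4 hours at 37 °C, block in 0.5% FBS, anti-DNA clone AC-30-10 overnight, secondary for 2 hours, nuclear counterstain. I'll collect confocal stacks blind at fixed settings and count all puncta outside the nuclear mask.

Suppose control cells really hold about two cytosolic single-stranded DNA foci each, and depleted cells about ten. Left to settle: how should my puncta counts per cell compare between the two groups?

Let's follow the DNA from the living cell to the count. Outside the nucleus we start with two or ten single-stranded foci, but also with mitochondrial DNA, packed into roughly a hundred to several hundred nucleoids per cell. Paraformaldehyde fixes both in place. Methanol permeabilizes the membranes, including those of mitochondria, and RNase removes RNA while leaving both DNA pools behind.

Now we add AC-30-10. This antibody binds double-stranded as well as single-stranded DNA and is commonly used to show mitochondrial nucleoids. Those appear as puncta outside the nuclear mask, so our rule counts them all. The secondary-only coverslips will look clean and give no warning, because this is real binding by the primary.

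How much does that matter? If we take a rough figure of 200 resolved nucleoids per cell, we compare 202 with 210, a ratio of 1.04. Even with only 50 detected, we get 52 against 60, or about 1.15. The eight extra foci are small beside the cell-to-cell spread, and a slight change in cell size or mitochondrial content after knockdown could erase or exaggerate them.

So we should expect high, heavily overlapping counts in both groups, with a ratio near one despite the true fivefold increase. To recover that increase, we should co-stain mitochondria with TOM20, ideally with TFAM as well, and exclude overlapping puncta in three dimensions. What remains is extramitochondrial DNA of either strandedness. To call it single-stranded, we should use a validated single-strand-selective antibody, avoid denaturing steps and show that S1 nuclease removes the signal. We should keep the mitochondrial mask even then, because replicating mitochondrial DNA has single-stranded stretches. One control coverslip co-stained for TOM20 will show the size of the background before we commit to three rounds.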